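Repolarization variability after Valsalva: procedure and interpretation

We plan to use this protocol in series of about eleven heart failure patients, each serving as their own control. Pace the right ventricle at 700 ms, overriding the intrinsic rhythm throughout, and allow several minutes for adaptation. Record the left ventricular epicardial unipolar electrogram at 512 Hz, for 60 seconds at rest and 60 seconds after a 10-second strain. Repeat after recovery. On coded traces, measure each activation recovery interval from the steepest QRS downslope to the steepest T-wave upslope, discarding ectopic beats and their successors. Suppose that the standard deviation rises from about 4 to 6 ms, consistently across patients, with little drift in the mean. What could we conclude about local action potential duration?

The size of the effect sets the standard for any alternative explanation. A rise in standard deviation from 4 to 6 ms increases variance from 16 to 36 ms², requiring an independent source of about 4.5 ms. Each recording contains about 85 beats before exclusions.

Variable conduction from the right ventricle is one candidate, since the strain changes cardiac size and autonomic tone. However, each interval starts at local activation, so a late wavefront shifts both markers together and the delay largely cancels. What remains is a change in the preceding diastolic interval, acting through restitution. At a cycle length of 700 ms, the diastolic interval is roughly 400 ms and the restitution slope is shallow, perhaps 0.1 to 0.2. Producing 4.5 ms would then require diastolic fluctuations of roughly 20 to 45 ms, whereas conduction jitter during steady capture is probably a few milliseconds at most. Stimulus-to-activation times in the same traces can confirm this.

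Timing error is another candidate. Sampling at 512 Hz gives steps of about 2 ms, contributing roughly 0.8 ms of standard deviation to an interval, or under 1 ms² of variance, equally in both conditions. Deeper breathing after release could disturb the T-wave marker, but adding 4.5 ms consistently across patients would probably require visibly noisier or altered waveforms. With clean traces, this is unlikely to dominate.

Finally, a smooth recovery trend could inflate the standard deviation, but a linear drift would need to span about 15 ms over the minute. The nearly steady mean excludes that.

The reasonable conclusion is that beat-to-beat variability of local action potential duration, as estimated by the activation recovery interval, increases after Valsalva, independently of heart rate and with little change in mean duration. This applies to the recorded epicardial site and does not distinguish autonomic from mechanical causes.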